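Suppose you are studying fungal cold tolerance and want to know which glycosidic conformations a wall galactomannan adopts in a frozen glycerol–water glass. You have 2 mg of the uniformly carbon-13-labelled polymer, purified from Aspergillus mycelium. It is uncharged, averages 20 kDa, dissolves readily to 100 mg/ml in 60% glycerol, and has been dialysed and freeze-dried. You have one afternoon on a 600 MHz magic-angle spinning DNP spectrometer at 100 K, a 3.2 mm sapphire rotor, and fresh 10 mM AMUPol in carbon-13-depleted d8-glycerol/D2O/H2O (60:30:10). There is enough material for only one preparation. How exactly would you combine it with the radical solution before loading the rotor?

The target is the conformational distribution of a soluble polymer in a glycerol–water glass, so the chains need to be surrounded by that solvent. A 3.2 mm sapphire rotor holds roughly 25 µl with its plug, and 2 mg in that volume gives 80 mg/ml, below the stated solubility. Dissolving everything directly in the radical solution looks right. Merely dampening the powder could preserve conformations left by freeze-drying.

If a properly dissolved sample gave misleading spectra, I would first suspect that the chains had crowded together or separated from the radical during freezing. That would most plausibly follow ice formation, but 60% glycerol vitrifies readily at this scale, and dissolved carbohydrate should help. Some chain contacts are possible at 80 mg/ml, yet they are unlikely to dominate local torsions in a small, neutral, freely soluble polymer.

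Radical loss also seems unlikely, because dialysis should have removed small reductants, and there is no evident reason for strong AMUPol binding. The polymer adds about 5 M protons to the solvent's 11 M, which should be tolerable. Glycerol overlaps the sugar carbon region, but its isotopic depletion deals with that. Roughly 12 µmol of labelled residues should be ample for carbon correlation spectra in an afternoon.

The practical risk is therefore losing viscous solution during handling, or freezing it before the last particles have dissolved.

I would put all 2 mg in a small low-binding tube and add 23 µl of the undiluted AMUPol solution, giving about 24 µl. I would stir with a fine sealed capillary, cap the tube, and leave it at room temperature for about twenty minutes with occasional flicking and brief spins. Once it is clear and free of gel specks, I would centrifuge it into the rotor through a loading funnel, fit the plug and cap, and insert it into the cold probe. I am confident that this is the right use of the single preparation, although I cannot predict the exact enhancement.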